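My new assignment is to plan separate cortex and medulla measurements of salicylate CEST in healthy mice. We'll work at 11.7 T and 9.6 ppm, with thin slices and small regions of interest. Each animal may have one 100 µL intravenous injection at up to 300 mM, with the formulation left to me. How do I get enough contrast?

With the dose capped, my instinct is to spend all of it on the finished, detectable molecule. But the cap limits what enters the vein, and says nothing about the share that reaches my voxels. A precursor could deliver a larger share, and if it converts fast enough, starting out undetectable hardly matters.

That puts aspirin on my list, since blood and liver esterases make salicylate from it in minutes. It also clings less to albumin, though I can't claim that this improves delivery. If I considered only sodium salicylate, I'd be dividing up a kidney with about 5% contrast and might wrongly decide that regional measurements are hopeless.

Aspirin DL-lysine is the better starting point: mole for mole, its kidney signal builds faster and peaks about threefold higher. That's a loosely supported figure, so I'll check each region against sodium salicylate in a pilot. I'll dissolve 98 mg per mL of sterile water just before use, verify that the full bolus is tolerated, and scan from baseline to 70 minutes, making the comparison at 30–40 minutes.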